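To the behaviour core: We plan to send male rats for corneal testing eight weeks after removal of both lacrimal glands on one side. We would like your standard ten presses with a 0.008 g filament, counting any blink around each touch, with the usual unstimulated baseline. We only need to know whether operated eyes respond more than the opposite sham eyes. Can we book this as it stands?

Thanks for the details. Our standard count lumps blinks during pressure with blinks on release, and lumping can give the wrong direction when the parts change in opposite ways. That can happen one week after this surgery, when pressure responses drop but frequent release blinks make the eye look hypersensitive.

Your animals will be at eight weeks, however. By then the epithelium is reinnervated, and pressure and combined scores both run above sham in this model. As you want only the direction of the difference, either gives the same answer.

Go ahead and book. We'll use the standard count and send you the percentage of positive presses for each eye.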